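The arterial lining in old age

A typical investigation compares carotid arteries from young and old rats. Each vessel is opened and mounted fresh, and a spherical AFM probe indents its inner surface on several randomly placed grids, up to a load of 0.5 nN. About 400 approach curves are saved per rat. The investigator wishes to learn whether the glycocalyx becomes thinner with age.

Classification must precede interpretation, because excised endothelium includes bare areas where brush fits return spuriously short lengths and high moduli. Even a pooled median therefore confuses less coverage with less thickness.

Obtain a provisional brush length and a deep Hertz modulus from each curve, and fit a two-component Gaussian mixture to their logarithms. Since this always yields two groups, confirm that they are distinct and form patches when mapped. For each rat, state the fraction in the long, soft, covered group and, separately, that group's geometric mean length. Discard the other group's lengths.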